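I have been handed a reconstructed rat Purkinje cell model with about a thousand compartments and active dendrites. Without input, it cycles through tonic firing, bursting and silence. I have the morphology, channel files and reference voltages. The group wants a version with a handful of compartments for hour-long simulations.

My instinct is to merge branches while conserving axial resistance, but that shortens the tree, and correcting area won't restore distance. A shortened neocortical pyramidal model can lose bursting. Mine would probably lose tonic firing, as somatic activity sets off dendritic calcium spikes too readily. Extra dendritic load is unlikely to help, so I need separation.

I'll keep the soma and build three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over its branches. Between soma and chain goes a coupler carrying the dendritic channels, initially 400 µm long and 3 µm wide. I'll multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the original dendritic area over the reduced area. The potassium accumulation coefficient gets divided by C, then retuned.

The real job is tuning length at our axial resistivity, updating C, until all three phases match. Immediate bursting calls for more length. Absent bursting means trying both directions. This recipe rests on one hand-tuned model, so I'll check dendritic voltages too.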